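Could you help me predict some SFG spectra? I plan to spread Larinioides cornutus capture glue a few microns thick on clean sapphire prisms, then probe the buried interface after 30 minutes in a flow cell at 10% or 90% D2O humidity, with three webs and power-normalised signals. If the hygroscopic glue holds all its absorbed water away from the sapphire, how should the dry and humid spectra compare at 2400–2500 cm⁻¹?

The 2400–2500 cm⁻¹ region contains the hydrogen-bonded O–D stretches of D2O. SFG detects these only where the molecules have a net orientation, as they do at the sapphire surface. Water dispersed randomly through the glue contributes essentially nothing, so the film can swell considerably without gaining a water band.

One concern is that the band could be missing because the cell never delivers enough water to the buried interface. That would require either much lower humidity than intended or very slow penetration. Taking a rough diffusion coefficient of 10⁻¹³ to 10⁻¹¹ m²/s, water crosses a 3 µm film in about one second to a couple of minutes. Diffusion would have to be more than tenfold slower than the low estimate for 30 minutes to be inadequate, which is unlikely in a soft, hygroscopic glue. Interfacial D2O on sapphire is also readily detectable by SFG. A bare prism at 90% humidity would conveniently confirm delivery and sensitivity, but there is no particular reason to expect failure.

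A second consideration is that D2O exchanges with the glue's N–H and O–H groups, creating N–D and O–D stretches in the same region. To mimic a water layer, these groups would need to be strongly ordered at the surface and to gain substantial intensity at high humidity. Some weak signal is plausible, but both conditions supply D2O, and exchange is more likely to alter the background modestly than to produce a strong, broad band.

If the glue keeps its absorbed water away from the sapphire, the dry and humid spectra should therefore look much alike at 2400–2500 cm⁻¹, both weak or near baseline, with no broad liquid-like D2O band appearing at 90% for any of the three webs. Small intensity differences from exchange or the swollen film's refractive index, and changes in other spectral regions, would be compatible with this. Clear growth of a broad band at 90% would instead point to water reaching the interface.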